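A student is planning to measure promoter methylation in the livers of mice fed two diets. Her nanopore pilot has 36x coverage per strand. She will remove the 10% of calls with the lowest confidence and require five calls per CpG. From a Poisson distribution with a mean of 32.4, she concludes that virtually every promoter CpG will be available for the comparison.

Question 1. What does her calculation assume, and why might it fail?

Answer. It assumes that calls are equally likely to be rejected everywhere. In practice, some sites fail in most reads, especially in islands and GC-rich promoters. She should provisionally expect to lose about a tenth of island CpGs. That figure is poorly established, so her own pilot must settle it.

Question 2. What should she calculate instead?

Answer. With one genome-wide threshold and her final strand handling, she should tally total calls N and passing calls V per site. Filter dropout is the number with N ≥ 5 and V < 5, divided by all sites in the context. She needs this separately for islands, GC bins, and CpG-rich and CpG-poor promoters, with N < 5 listed apart. Power should come from the observed V at her promoters.

Question 3. Could the missing sites change her methylation estimates?

Answer. Yes. They appear to be mostly unmethylated, so the remainder may overstate methylation. Bisulfite values at the lost sites would let her check.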